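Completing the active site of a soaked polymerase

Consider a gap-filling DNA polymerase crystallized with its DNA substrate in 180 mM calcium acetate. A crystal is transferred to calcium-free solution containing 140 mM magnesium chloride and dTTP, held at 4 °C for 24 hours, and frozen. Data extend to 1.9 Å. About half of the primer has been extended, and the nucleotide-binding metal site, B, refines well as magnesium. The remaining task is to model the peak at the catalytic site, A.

Begin with a mixture at site A, about 0.7 calcium and 0.3 magnesium. Calcium from the growth solution can remain the majority ion there after a day in concentrated magnesium.

The apparent arguments for pure magnesium both fail. Site B can exchange completely while site A lags, perhaps because the B metal travels with the nucleotide. Extended primer accumulates over the entire soak, whereas metal occupancy describes only the moment of freezing.

Refine the two occupancies with their sum at most one and their B-factors near those of the coordinating atoms. Let site B and the product fraction vary independently, and repeat from other starting values.

Three checks follow. Magnesium alone leaves about six electrons unexplained at such a site, producing positive difference density or a low B-factor. Loosely restrained metal-oxygen distances lengthen from 2.1 Å toward 2.3-2.5 Å with calcium, although sodium also lengthens them. An anomalous peak supports calcium over either light ion.

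The starting ratio rests on little evidence, so let these checks decide, and report approximate occupancies.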